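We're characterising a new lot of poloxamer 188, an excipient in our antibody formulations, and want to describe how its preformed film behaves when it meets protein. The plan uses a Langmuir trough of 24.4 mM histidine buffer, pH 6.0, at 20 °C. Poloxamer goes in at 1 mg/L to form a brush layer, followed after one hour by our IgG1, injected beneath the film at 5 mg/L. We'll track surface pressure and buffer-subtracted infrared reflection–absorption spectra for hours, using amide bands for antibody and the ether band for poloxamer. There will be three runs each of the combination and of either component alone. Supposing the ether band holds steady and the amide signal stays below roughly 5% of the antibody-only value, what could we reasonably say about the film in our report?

Poloxamer 188 anchors at the air–water interface through its polypropylene oxide block, while its hydrated polyethylene oxide chains extend into the buffer and hinder approaching protein. The ether band reports whether polymer stays at the surface, and the amide bands report whether antibody accumulates there, including just beneath the film.

Your 5 mg/L antibody is far below formulation strength, and much more protein might penetrate further. That would matter for a claim about protecting the product, but you are describing a preformed film under stated conditions. The antibody-only runs establish that this concentration does populate an unprotected surface, so the comparison is a fair one.

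You could reasonably report: "In 24.4 mM histidine, pH 6.0, at 20 °C, a film formed for one hour from this lot at 1 mg/L remained at the interface and largely prevented adsorption of IgG1 at 5 mg/L. The amide signal stayed below roughly 5% of the antibody-only value, with no detectable polymer displacement." Add the observation time, the spread across the three runs and the surface pressure traces.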